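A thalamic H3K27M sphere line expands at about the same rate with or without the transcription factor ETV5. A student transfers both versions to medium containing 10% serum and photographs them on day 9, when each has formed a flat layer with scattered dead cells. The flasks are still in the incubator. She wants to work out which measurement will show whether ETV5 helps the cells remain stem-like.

Comparing early photographs is the standard choice, but they reflect the majority, which flattens in either genotype. Sphere yield is roughly cells seeded multiplied by the fraction able to regrow. That fraction is tiny and becomes visible only after the die-off, so the measurement must come later.

Therefore, continue serum for four to five weeks, retaining floating cells, and calculate mean spheres per field × flask area ÷ field area. The comparison is informative only if controls regrow spheres. Because attached controls may silence ETV5, pooled lysates dilute the contrast, so analyze each fraction separately.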